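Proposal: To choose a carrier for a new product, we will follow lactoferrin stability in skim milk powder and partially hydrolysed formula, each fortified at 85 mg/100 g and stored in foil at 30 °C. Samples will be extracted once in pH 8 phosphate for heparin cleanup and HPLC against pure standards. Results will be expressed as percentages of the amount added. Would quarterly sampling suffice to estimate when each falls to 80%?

Review: The calculation divides an amount recovered by an amount weighed in, and attributes the whole difference to storage. Yet a substance can also go missing at the bench, when its surroundings hold on to it or interfere with its purification. Different surroundings can take different tolls.

Lactoferrin that stays in the pellet or fails to bind heparin would here be scored as decayed. The formula could appear to cross your 80% limit on the first day, and a sound carrier would be discarded however often you sampled. That may not happen in your hands. Plain phosphate is frequently sufficient, but experience with partially hydrolysed formula differs sharply between laboratories, with no tested explanation.

Please add a recovery check for each carrier before storage begins. Use spikes spanning the expected decline, and start with two extractions in warm phosphate. If recovery is below 90%, adopt pH 6.0 phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20. Support comes from one laboratory, and indicates that capture tolerates the urea, that the additives are best combined, and that recovery worsens as pH approaches 8. Budget for two or three extractions, since all samples will be under 100 mg/100 g. Verify recovery in the chosen buffer, then fix the procedure and begin quarterly sampling from a measured day-zero value.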